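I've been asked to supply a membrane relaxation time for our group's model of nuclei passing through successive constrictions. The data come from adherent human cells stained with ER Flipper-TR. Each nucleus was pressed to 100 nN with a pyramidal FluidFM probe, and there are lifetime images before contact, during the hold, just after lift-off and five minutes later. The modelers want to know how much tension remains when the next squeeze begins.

My first thought is to start a decay at lift-off, but that assumes the loading ends there. Pulling a pyramid out of a deep indentation appears to stress the cell again, taking envelope and ER lifetimes above their indented values. Slow relaxation cannot produce a climb, so my time constant would carry a probe effect into the model.

I'll fit envelope, ER and contact site separately by two-exponential reconvolution, fixing the short component within each image and keeping the long one. For every cell, I need indented minus baseline, then first retracted minus last indented. If that second difference is positive, I won't fit it as passive relaxation. I'll check whether it exceeds drift in untouched cells and creep in cells held equally long.

For the model, I should request new recordings with sharpened cylinders, which load more locally and leave lifetime level or slightly lower on exit. Hold time and retraction speed must stay fixed. The evidence covers only one cell line, and the dye really senses lipid packing, so I'll pilot the response's size and duration before promising a number.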